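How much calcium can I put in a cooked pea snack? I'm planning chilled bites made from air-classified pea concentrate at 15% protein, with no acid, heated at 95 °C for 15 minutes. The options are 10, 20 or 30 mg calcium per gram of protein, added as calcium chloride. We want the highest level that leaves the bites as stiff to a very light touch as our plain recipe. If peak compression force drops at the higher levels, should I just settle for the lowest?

**Best answer**

Don't choose from that number alone. With your ingredient and cook, calcium lowers compression hardness, but G′, the modulus that describes a barely deformed gel, doesn't clearly change. You could give up most of your fortification over a stiffness loss that isn't there. Peak force comes from squashing the bite a long way, and at that point any voids concentrate the stress.

Here is how I'd choose:

1. Mix one batch and split it into a plain control and your three calcium levels, with replicates of each. Cook and chill them together.
2. Get G′ for all four on a rheometer. Stay in the linear strain range and use the same frequency throughout, for example 1 rad/s. This is the comparison that addresses your target.
3. Compress matching bites, and record those results as hardness.
4. Slice some open and photograph the insides.
5. Compare each level with the control. Wherever hardness drops but G′ stays level or climbs, the peak force isn't telling you about small-strain stiffness.

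Keep the hardness figures, because chewing involves large deformation and your team needs to decide whether a softer bite is acceptable.

Is this sure to work? You can rely on it to show which property has changed in your recipe, whatever lies behind the softening. It won't reveal the cause or make the bites harder. Holes might mean trapped air, but calcium might instead be making a porous, brittle network. For that reason, don't pick a level on the assumption that better degassing will bring the hardness back.

Go with the highest level whose G′ holds up against the control and whose hardness your team accepts, and put both values on the product sheet.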